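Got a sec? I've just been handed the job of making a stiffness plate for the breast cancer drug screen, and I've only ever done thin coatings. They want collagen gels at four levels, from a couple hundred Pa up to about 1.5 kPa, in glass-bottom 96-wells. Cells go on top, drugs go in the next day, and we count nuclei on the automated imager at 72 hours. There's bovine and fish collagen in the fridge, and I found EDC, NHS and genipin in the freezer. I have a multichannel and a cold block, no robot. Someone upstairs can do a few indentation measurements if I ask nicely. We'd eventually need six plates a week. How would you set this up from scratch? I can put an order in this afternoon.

I'd crosslink acid-soluble tilapia collagen directly, giving clear gels of roughly 150 to 1,500 Pa (shear modulus). Check your fish collagen's species, and order one tilapia lot, plates and MES. Skip genipin, which fluoresces.

On the cold block, mix to 3 mg/mL with 22, 40, 65 or 100 mM fresh EDC in saline. Use a tenth as much NHS, which keeps stiffness predictable. Don't neutralise, or cloudy fibrils form. Promptly reverse pipette 50 µL per inner well, fill edge wells with PBS, and set overnight at 25 °C. Wash six times in PBS, 40 minutes each, then equilibrate in medium.

Have matching gels indented (Young's modulus is about triple shear) and adjust doses, raising collagen if they're too soft. Before making weekly batches, test 3,000 cells per well for attachment, survival and imaging, using short z-stacks for the meniscus. Coat with vitronectin if needed. Include vehicle controls at every stiffness.

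As a fallback, set neutralised bovine collagen for 90 minutes at 37 °C, then pilot two-hour soaks in 0, 2, 5, 20 and 50 mM EDC, with half as much NHS, in 50 mM MES, pH 5.5.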